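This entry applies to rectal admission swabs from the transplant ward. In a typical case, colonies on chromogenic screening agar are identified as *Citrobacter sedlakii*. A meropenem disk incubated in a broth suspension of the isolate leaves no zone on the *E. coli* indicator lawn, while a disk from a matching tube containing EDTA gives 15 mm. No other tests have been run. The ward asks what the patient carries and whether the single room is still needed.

Most people would apply the 5 mm rule and report a metallo-β-lactamase (MBL). However, a dense suspension carrying only this species' serine enzyme, SED-1, can destroy meropenem, and EDTA may restore the zone by suppressing cells. How often this happens is unknown.

1. Report the zones as "mCIM/eCIM positive; carbapenemase and class unconfirmed." Keep the single room, because this species can acquire real MBLs.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, because resistance with an MBL gene confirms the usual reading.
3. Continue even if MICs are low and PCR is negative. Producers of the MBL IMP-27 can escape PCR and test susceptible to ertapenem and ceftazidime-avibactam.
4. Repeat the inactivation test with imipenem and imipenem-relebactam disks. Relebactam does not inhibit MBLs, so zone recovery supports a serine enzyme. Compare with known serine and MBL controls, since no cutoff is validated.
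5. Sequence unresolved isolates to find genes the panel misses. Review precautions only after inhibitor testing or sequencing has answered the question.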